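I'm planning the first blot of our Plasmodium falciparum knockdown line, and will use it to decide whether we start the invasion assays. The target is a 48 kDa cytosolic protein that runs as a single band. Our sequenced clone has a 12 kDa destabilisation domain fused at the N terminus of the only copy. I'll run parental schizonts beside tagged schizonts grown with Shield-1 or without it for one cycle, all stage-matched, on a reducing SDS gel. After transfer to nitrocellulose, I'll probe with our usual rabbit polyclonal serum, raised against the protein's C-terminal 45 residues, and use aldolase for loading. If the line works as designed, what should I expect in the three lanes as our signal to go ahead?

The native protein is 48 kDa and the destabilisation domain adds 12 kDa, so the fusion should run near 60 kDa. Because the sequenced clone carries the tag on its only copy, there should be no source of untagged protein. Shield-1 stabilises the domain, and withdrawing it should send the whole fusion to the proteasome.

Could the tag hide the protein from my serum? The antibodies recognise the last 45 residues, at the opposite end, and the sample is denatured and reduced, so masking is unlikely. Nor do I expect degradation to remove just the tag and release a 48 kDa product, since the proteasome generally consumes the attached protein too. A cytosolic target is accessible to that machinery, and its single parental band gives me no reason to suspect N-terminal processing.

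A weaker band could reflect younger parasites, but these schizonts are stage-matched. Aldolase runs near 40 kDa, which should resolve from both forms and reveal unequal loading. One cycle without ligand should allow substantial depletion, although these domains are often leaky, so a faint remnant wouldn't mean failure. Stabilisation can also be incomplete, so the fusion needn't match parental intensity. The comparison that measures knockdown is between the two tagged lanes.

My signal to go ahead is therefore one band at 48 kDa in the parental lane, a clear band near 60 kDa with Shield-1, and a much fainter or absent 60 kDa band without it. Neither tagged lane should show the 48 kDa band, and aldolase should be similar across all three. My one precaution is to quantify against aldolase on unsaturated exposures, taking a drop of roughly three quarters or more as a practical threshold. If I see that, I will start the invasion assays. I am confident of this pattern for a working line, though less sure of the depth of depletion, and whether that depletion impairs invasion remains open.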